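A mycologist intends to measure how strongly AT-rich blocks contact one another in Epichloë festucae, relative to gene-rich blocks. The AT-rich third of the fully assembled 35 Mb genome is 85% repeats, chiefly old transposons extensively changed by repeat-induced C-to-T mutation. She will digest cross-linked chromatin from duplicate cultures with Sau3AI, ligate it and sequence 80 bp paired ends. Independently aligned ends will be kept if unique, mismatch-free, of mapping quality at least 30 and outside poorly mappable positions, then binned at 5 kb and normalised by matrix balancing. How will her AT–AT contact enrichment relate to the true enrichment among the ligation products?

Repeat-induced point mutation changes cytosines at different positions in different copies of a transposon. Old, heavily mutated copies therefore remain recognisable as a family while differing substantially in sequence. At an illustrative divergence of 10%, an 80 bp read would differ from another copy at roughly eight positions, which is ample to identify its origin.

Could reads nevertheless land on the wrong copy and create false AT–AT contacts? A read would have to match the wrong copy perfectly and its true source clearly less well. With a complete assembly, the true source is available to the aligner, so this generally requires sequencing errors at exactly the distinguishing positions. Reads from identical or nearly identical copies are instead discarded by the uniqueness, quality and mappability filters. Aligning the ends independently also prevents one end from influencing the placement of the other.

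Filtering will remove proportionally more AT-rich reads, and Sau3AI's GATC sites are sparser in those blocks. These effects mainly reduce each bin's overall visibility, which is what matrix balancing corrects. They leave AT-rich bins noisier, and a few may need masking, but pooling over about a third of the genome provides plenty of contacts.

Her measured AT–AT enrichment should therefore closely approximate the true enrichment among the ligation products, with negligible inflation from mismapping. A clear excess in both cultures can be read as preferential contact between AT-rich blocks.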